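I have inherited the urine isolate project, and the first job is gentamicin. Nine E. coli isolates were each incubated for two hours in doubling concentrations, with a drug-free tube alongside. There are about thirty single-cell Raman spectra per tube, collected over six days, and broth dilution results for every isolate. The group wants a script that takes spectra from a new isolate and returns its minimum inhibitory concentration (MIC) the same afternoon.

My instinct is to make one clean average per tube, but that assumes the cells move together. Near the MIC, some gain nucleic-acid signal and lose protein signal, some do the reverse, and about half look untouched. Averaging would cancel the responders and push my MIC upwards. A linear classifier on single cells would struggle too, because responders lie on both sides of the unchanged cells.

So I need a nonlinear verdict on every cell. After background correction and normalisation over 650–1750 cm⁻¹, I will subtract the same-isolate, same-day control mean from each spectrum, controls included. From susceptible isolates, I will label untreated cells "no effect" and cells at inhibitory doses "effect". These will train a radial-kernel support vector machine, with γ and cost tuned inside the training folds.

Each new tube then gets a majority vote, and the dose where it flips to "effect" estimates the MIC. I expect wavering just below that.

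The supporting evidence covers few strains, so I will hold out whole days and isolates and score both voting and averaging against broth dilution.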